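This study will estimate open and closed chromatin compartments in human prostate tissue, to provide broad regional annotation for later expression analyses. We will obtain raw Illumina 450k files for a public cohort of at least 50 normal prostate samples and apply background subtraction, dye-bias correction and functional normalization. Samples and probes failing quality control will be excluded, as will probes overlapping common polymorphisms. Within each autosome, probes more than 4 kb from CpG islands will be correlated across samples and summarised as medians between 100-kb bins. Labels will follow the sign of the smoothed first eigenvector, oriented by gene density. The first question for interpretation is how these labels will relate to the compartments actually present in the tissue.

The method relies on methylation far from CpG islands varying in a coordinated way within closed chromatin. These late-replicating domains tend to lose methylation together, to a degree that differs between individuals, whereas open regions are maintained more consistently. Closed bins therefore correlate over long distances, and the leading eigenvector can separate them from open bins. Gene density is a reasonable guide to orientation because open compartments are generally richer in genes.

Normalization could matter, since the signal is itself variation between samples. To change many labels, it would have to remove most of the shared biological variation or leave a stronger technical pattern. Functional normalization removes variation associated with control probes and is designed to preserve global biological differences. Unless batch and biology are closely confounded, its influence should fall mainly on bins already near zero.

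Cell composition is the more substantial concern, because prostate samples contain varying proportions of epithelium and fibromuscular stroma. To overturn the map, that variation would have to dominate the bin medians in a pattern unrelated to compartments. Many lineage differences are focal, at enhancers for example, and are damped by medians and smoothing. The broader differences tend to lie in closed domains, and much compartment structure is shared between cell types. Mixture is therefore more likely to blur lineage-specific regions than to replace the overall pattern.

The labels should agree broadly with the real compartments, with the gene-rich sign marking open A regions and the other marking closed B regions. Agreement over roughly 70 to 80% of bins is a reasonable expectation, although an exact figure would require prostate contact data. Errors should concentrate at boundaries, in bins with few probes or small eigenvector values, and where epithelium and stroma differ. Read as a tissue-level consensus, the map is suitable for the intended regional annotation.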